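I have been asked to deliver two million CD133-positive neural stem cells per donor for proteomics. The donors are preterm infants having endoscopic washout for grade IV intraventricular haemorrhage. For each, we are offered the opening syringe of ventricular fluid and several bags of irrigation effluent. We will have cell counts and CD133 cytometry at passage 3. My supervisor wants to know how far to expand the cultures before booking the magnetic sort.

The number I must grow is the target divided by the product of the CD133-positive fraction and the sort recovery. That fraction depends heavily on which fluid I plate. Undiluted fluid taken before irrigation should give around 60% at passage 3, whereas effluent gives nearer a quarter, despite its volume.

If I provisionally assume 50% recovery, I need 2 million / (0.6 × 0.5), or about 7 million cells, from the opening syringe. From effluent I would need about 16 million. Mixing the two would probably just reduce the purity going into the column.

So I will confirm that the syringe is filled before any Ringer's runs, spin it alone at 370 × g for 10 minutes, and expand it on Matrigel in neural stem cell medium with EGF, FGF2 and LIF. Effluent can be a separate reserve.

These proportions rest on limited evidence and tell me nothing about total yield. Before booking, I will redo the calculation with each donor's measured fraction and compare it with the actual cell count.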